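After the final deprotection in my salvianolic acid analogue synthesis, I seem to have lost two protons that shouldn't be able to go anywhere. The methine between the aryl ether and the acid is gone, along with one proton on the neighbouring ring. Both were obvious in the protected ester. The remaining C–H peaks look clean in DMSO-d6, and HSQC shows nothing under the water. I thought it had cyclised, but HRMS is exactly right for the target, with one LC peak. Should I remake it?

No, don't remake it yet. You most likely have the target, with those two signals broadened into the baseline. In these acids, the ether methine and the ring proton ortho to the linkage can vanish in DMSO-d6 while the rest stay sharp. A cyclisation that removed both hydrogens would lower the mass by two, and an isomerisation should put them somewhere else in the spectrum. The empty HSQC doesn't prove they are absent, because very broad signals decay during the pulse sequence.

The cause is uncertain, but my first suspect is conformational exchange around the aryl ether. The freed acid and phenols can hydrogen bond or associate in ways the protected ester couldn't, which may slow motion enough in DMSO to wash out the nearest protons. Next is trace paramagnetic metal, since an acid with an adjacent ether oxygen can bind iron or copper picked up during deprotection or workup. Partial salt formation can add to either effect.

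Add a few microlitres of D2O to the existing tube and reacquire. The OH signals will vanish and your two protons may emerge, so turn up the vertical scale and count any broad singlets near the ester's shifts. If protons or carbons remain missing, collect proton, HSQC and HMBC spectra at about 55 °C, reading carbon shifts from the cross-peaks. Keep the heating brief and check again at room temperature. Reversible sharpening makes exchange the likely cause. If broadening persists or variable temperature is awkward, run a milligram or two of fresh solid in methanol-d4, promptly to avoid esterification.

If they remain missing, add a little disodium EDTA in D2O to one portion and an equivalent or two of TFA to another. Recovery with EDTA, where D2O alone failed, points to metal, while recovery with acid suggests a salt or acid-sensitive metal binding. For either, treat the batch with dilute EDTA, desalt on C18 with acidified water and acetonitrile, and freeze-dry. Avoid base and ordinary silica, which encourage oxidation and metal pickup respectively.

Report the spectrum under whichever conditions show every C–H proton. I'd only question the structure if all of this fails, and then I'd get carbon and HMBC data before repeating any chemistry.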